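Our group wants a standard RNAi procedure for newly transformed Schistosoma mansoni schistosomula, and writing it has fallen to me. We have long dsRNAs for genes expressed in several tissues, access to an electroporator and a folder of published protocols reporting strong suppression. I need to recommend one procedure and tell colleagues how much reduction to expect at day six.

My first question for each protocol is whether dsRNA stayed in the culture. If nobody washed it out, an effect credited to electroporation includes a soak, and I cannot borrow that number for washed worms. Soaking appears to do most of the silencing at this age. The gut takes in material very soon after transformation, which is a likely though unproven explanation.

With a pulse and a prompt wash, I would predict little or no loss of gut transcripts and about half of tegument transcripts. With soaking alone, I would predict more than 75% for both, and roughly 40–75% in other tissues.

My default will therefore be 400 or so unpulsed worms left for six days with 30 µg dsRNA in 1 ml of Basch Medium 169 and 5% serum.

The evidence is narrow and other groups' findings are inconsistent, so I will test four arms locally: soak only, pulse then soak, pulse then wash, and pulse before adding dsRNA. Each needs an irrelevant-dsRNA partner. Anyone using siRNA, older worms or different pulse settings should test delivery again.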